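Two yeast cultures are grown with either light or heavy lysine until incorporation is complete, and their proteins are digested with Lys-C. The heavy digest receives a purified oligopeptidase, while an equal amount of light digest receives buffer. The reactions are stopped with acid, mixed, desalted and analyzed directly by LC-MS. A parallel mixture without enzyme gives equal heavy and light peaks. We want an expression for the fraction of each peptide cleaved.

Each peak reflects the starting amount multiplied by the fractions surviving cleavage and chemical side reactions. With equal inputs, cleaved fraction c and side losses f, we obtain:

Heavy/light = (1 − c) × (1 − f_heavy) / (1 − f_light).

After TMAB-NHS tagging, the f terms can differ because reagent impurities iodinate Tyr and His and cyanylate Cys, so peptides bearing them are excluded. Here the isotopes entered during growth and no tagging reagent was added, so these terms vanish. The ordinary expression, c = 1 − heavy/light, therefore holds, and peptides with those residues stay in.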